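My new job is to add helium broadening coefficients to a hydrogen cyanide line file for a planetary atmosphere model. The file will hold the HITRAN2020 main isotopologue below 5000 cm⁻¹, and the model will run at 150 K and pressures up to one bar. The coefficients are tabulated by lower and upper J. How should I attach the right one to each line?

This amounts to transferring information between tables through a shared identifier. Any mistake in the identifier brings across somebody else's value, and since that value is plausible, a range check won't catch it.

I would get upper J from lower J and the branch. An R line marked as P would therefore receive the P line's width. It would stay in the right place with the right area, but could be too broad or too narrow, and I might blame the model's pressure profile.

I can't take those letters on trust. Around 40% of this isotopologue's fully assigned lines have the wrong branch in this release, with no known explanation. Their positions, intensities and lower states are sound, so I'll use those to recognise them in the parent list: identical lower assignment, wavenumber within 0.005 cm⁻¹, and intensity within twofold at the same temperature and abundance. For each conflict, I'll see whether J″ − 1, J″ or J″ + 1 gives a trusted upper energy matching E″ + ν. After reading some raw records to check my parser, I'll store corrected branches and parities beside the originals, and attach the widths using the corrected upper J.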